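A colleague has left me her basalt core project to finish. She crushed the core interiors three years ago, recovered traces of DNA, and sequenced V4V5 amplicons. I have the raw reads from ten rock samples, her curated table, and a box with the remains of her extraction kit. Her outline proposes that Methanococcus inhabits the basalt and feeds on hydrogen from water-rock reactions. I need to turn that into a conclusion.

Tables like hers arise when a trace of rock DNA is amplified together with whatever entered during drilling and extraction, after which someone deletes the genera on a contaminant list. Because the lists grew out of bacterial surveys, the archaea that can appear in blanks stay behind, including methanogens. Their share even grows by 1/(1 − f), where f is the fraction of reads removed. If she discarded half, Methanococcus doubled. Neither its survival nor the available hydrogen shows me that it lived there.

I see no control libraries, so I will run blank extractions from her kit, after confirming the lots, and sequence them with no-template reactions regardless of yield. I will use her primers, checking their archaeal coverage, then look for her exact variants and compare unfiltered counts and prevalence.

Comparable representation would make them possible contaminants. Clean blanks would only partly reassure me, since old reagents say nothing about drilling fluid. For now I will write: "Methanococcus sequences are consistent with site chemistry, but their origin is unresolved because contamination could not be excluded."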